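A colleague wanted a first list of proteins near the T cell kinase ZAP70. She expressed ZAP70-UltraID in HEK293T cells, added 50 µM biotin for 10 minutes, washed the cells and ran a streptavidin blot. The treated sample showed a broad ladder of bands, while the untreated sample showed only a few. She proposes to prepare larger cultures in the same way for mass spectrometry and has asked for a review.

How much biotin and time UltraID needs depends on the cells that contain it. In activated, expanded primary human T cells, a 10-minute pulse at 50 µM can leave no visible labeling, and 500 µM for 16 hours is the sensible starting point. Here, although the bait is a T cell protein, the host is the HEK293T line, and the blot already shows labeling that depends on added biotin. She should proceed with her short pulse.

1. Keep expression modest, and confirm that the fusion is intact and located where expected.

2. Set up parental cells and cells expressing UltraID joined to an inert protein of comparable size. Match the expression of the two fusions as closely as practical.

3. Maintain the cultures in their usual medium, and prepare independent replicates of each, with and without added biotin.

4. Label with 50 µM biotin for 10 minutes at 37°C, staggering the dishes so that each gets the same time.

5. Chill and wash the cells thoroughly before lysis, because free biotin competes with labeled proteins during capture. Set aside some total lysate.

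6. Blot a portion to confirm that the larger cultures still label and that ZAP70 produces a different pattern from the control fusion.

7. Capture the remainder on streptavidin beads, wash, digest and analyze it. Rank proteins by reproducible enrichment over the control fusion, and check for any known partners that these cells express.

Extending the incubation overnight would solve no problem in this experiment. It would blur a brief snapshot into many hours of encounters and might add background.

Her list will describe the surroundings of ZAP70 in HEK293T cells, which lack much of the T cell receptor machinery, and she should report it that way. For that purpose, her labeling conditions are sound.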